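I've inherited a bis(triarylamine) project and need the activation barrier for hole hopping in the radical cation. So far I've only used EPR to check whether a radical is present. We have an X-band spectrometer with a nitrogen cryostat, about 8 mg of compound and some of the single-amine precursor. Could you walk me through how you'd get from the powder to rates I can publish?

I'd record variable-temperature spectra and fit them to a two-site exchange model. Slow hopping gives three nitrogen lines, fast hopping gives five at half the spacing, and the shapes between yield rates of roughly 10⁷ to 10⁹ s⁻¹.

Practise on the precursor, provided its para positions are blocked against coupling. Then dissolve 1 mg of dimer in dry dichloromethane and add about 0.3 equivalents of magic blue, keeping the dication scarce. Silver hexafluoroantimonate also works if you filter afterwards. Aim for 0.2 mM radical, and freeze-pump-thaw three times in a valved quartz tube.

Start with a 10 mT sweep, 0.03 mT modulation and 1 mW, checking that lower settings leave the shape unchanged. Measure both compounds from 290 to 190 K in 10 K steps, waiting ten minutes each, then repeat the first point to catch decay. Calibrate temperatures with a thermocouple in a solvent-filled tube.

Fit the precursor for couplings and widths, including unresolved protons explicitly because they exchange too. Get their couplings from a collaborator's ENDOR, or less reliably from DFT, and refit the remaining width at each temperature so they aren't counted twice. Then fix those widths and fit the dimer rates using EasySpin's exchange program or equivalent. Fit without protons too, to see how much they matter. Plot ln(k/T) against 1/T for the activation enthalpy and entropy, omitting points insensitive to rate. For publication, repeat with a fresh, more dilute sample to exclude intermolecular exchange.

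If the pattern never changes, report a rate limit and estimate the barrier from the near-infrared intervalence band. Check that band anyway, since five lines can also mean a delocalised cation with no barrier.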